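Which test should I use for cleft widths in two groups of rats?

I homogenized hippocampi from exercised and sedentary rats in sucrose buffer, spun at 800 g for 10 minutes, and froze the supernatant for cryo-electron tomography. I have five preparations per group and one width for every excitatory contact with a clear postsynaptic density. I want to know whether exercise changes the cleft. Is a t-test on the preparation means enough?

An isolated terminal's cleft width can depend on what remains of its postsynaptic side. Contacts with a sealed compartment tend to stay near the intact value, a little over 30 nm. Those with just an open patch can sit near 40 nm, even with a normal-looking density.

Your supernatant holds both. If a fraction f is open, the pooled mean is roughly 32 + 8f nm. Going from one-quarter open to three-quarters would add 4 nm, which your t-test could credit to exercise.

With group labels hidden, follow every postsynaptic membrane through its volume and mark it sealed, open or uncertain. Report each class, and see whether the open-minus-sealed difference repeats across preparations. Then run your test on each preparation's sealed mean.

Before calling those widths native, compare sedentary sealed contacts with intact synapses, using identical landmarks. If both classes disagree with that reference, examine buffers, tissue source and measurement settings. Evidence for the widening is limited and it may depend on protocol, so your own comparison counts most.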